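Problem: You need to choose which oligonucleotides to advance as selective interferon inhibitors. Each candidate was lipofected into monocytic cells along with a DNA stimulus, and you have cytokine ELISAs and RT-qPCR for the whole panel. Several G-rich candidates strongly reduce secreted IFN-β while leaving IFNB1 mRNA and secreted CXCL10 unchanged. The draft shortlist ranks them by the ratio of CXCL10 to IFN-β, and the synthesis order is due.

Possible cause: That ratio can reward toxicity. Transfected G-rich DNA can shut down most translation while CXCL10 escapes, so a damaging candidate looks highly selective.

Action: Measure translation before ordering.

1. Compare each candidate with an equal mass of a control whose terminal guanines are replaced by thymines, both with stimulus. Include untreated cells, measure viability and test several batches.
2. For triage, pulse with 1 µg/ml puromycin for ten minutes at about six hours. Immunoblot for puromycin against total protein staining. This reports only global translation.
3. Profile polysomes for the leading candidates at about eight hours, using 100 µg/ml cycloheximide and 10–50% sucrose gradients. Collect four fractions and add equal foreign RNA before extraction. For each transcript, divide each fraction's 2^(Ct_spike − Ct_target) by the sum across fractions.

Decision: Remove candidates that collapse polysomes, however normal their CXCL10. IFNB1 shifting lighter while CXCL10 shifts heavier shows that escape produced the apparent selectivity. Where translation and viability hold, exclude assay interference, then investigate secretion and protein stability.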